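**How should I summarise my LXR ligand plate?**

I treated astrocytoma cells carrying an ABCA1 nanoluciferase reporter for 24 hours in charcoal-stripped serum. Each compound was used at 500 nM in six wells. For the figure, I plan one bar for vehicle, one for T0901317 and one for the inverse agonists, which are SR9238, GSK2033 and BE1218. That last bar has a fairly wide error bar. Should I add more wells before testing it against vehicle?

**Best answer**

Reporter readings like these arise when a ligand shifts the coregulators bound to LXR, which changes transcription from the promoter. Close analogues can favour different complexes, so a common scaffold and an "inverse agonist" label do not guarantee a common direction. BE1218 can act as a partial ABCA1 inducer in astrocytoma cells, whereas SR9238 and GSK2033 push the signal below baseline. Your bar may be averaging opposite effects, which extra wells cannot fix. Split it by compound, then rebuild the groups.

1. Run a concentration-response curve for each ligand in your cells and medium, alongside vehicle and T0901317. Start at or below 1 µM, since SR9238 can spuriously raise nanoluciferase signal above that.
2. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Plateaus near 100 are full agonists, lower positive plateaus are partial agonists, and negative values are suppressors.
3. Assign groups from the signed response at 500 nM. This is the step that matters most. Leave differences within replicate error unranked.
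4. For support, measure SRC1 recruitment to both isoforms by TR-FRET. LXRβ potency is the better guide to cellular ABCA1 potency. Take efficacy from the cells, because full recruitment can accompany partial induction.
5. Retest non-recruiters against 3 µM 24-hydroxycholesterol to look for antagonism. Do not rely on corepressor assays alone, since SR9238 displaces corepressors just as agonists do.
6. Confirm the assignments with endogenous ABCA1 mRNA and a viability assay.

Call the negative group "suppressors", because blocking endogenous sterols could lower the signal even in stripped serum. Before crediting LXR, remember that T0901317 also activates PXR, and GSK2033 reportedly activates PXR, FXR and RXR.

The evidence on BE1218 is thin, comes from tumour lines and disagrees with earlier reports. Let your curves settle its place, and recheck before moving to primary cells, other promoters or animals.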